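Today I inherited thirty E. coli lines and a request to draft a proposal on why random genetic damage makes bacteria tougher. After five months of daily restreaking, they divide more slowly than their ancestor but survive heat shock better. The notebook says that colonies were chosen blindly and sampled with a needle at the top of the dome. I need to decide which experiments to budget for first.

I cannot yet call these changes random. The needle always entered the colony's center, where starvation probably favors hardy, slow-growing cells, so our handling could have created the very pattern I am meant to explain.

My first budget item will be fresh lines. At each transfer I will harvest one randomly chosen colony in its entirety, vortex it thoroughly in sterile phosphate-buffered saline, and streak from the tube. Since the bias is poorly quantified, I will also maintain needle-sampled lines. If only those toughen, our premise needs rewriting.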